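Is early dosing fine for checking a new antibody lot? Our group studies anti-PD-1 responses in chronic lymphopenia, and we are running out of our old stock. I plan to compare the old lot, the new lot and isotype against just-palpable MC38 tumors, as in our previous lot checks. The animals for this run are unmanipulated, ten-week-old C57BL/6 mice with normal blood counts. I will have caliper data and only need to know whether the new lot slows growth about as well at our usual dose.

Small MC38 tumors can respond to anti-PD-1 with only a fraction of the normal T-cell pool. That causes trouble when you compare depleted mice with controls, because both may benefit and the deficit stays hidden. For that question, you would pilot several tumor sizes in both hosts and consider chemoradiotherapy if antibody alone failed to separate them.

All the mice in your run have normal counts, and the thing you are varying is the antibody lot. There is no host deficit to conceal, so go ahead with early dosing. Radiation and cisplatin would only add variability and animal burden.

1. Decide beforehand how much difference in growth inhibition you would accept between lots. Choose group sizes using that margin and the variability in your earlier checks.
2. Confirm the new lot's clone, concentration and endotoxin specification.
3. Implant every mouse from the same MC38 preparation. When tumors become palpable, randomize to the three arms, spreading treatments across cages.
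4. Use your established dose and schedule in all arms, for example three intraperitoneal injections of 10 mg/kg, three days apart.
5. Have someone unaware of the assignments take measurements three times a week until your approved endpoint. Use length × width²/2 for volume, and settle in advance how to handle unmeasurable tumors.
6. Model log volume with treatment, time and their interaction, including random effects for mouse. Estimate each lot's effect against isotype, then the difference between lots.
7. Accept the new lot if both beat isotype and the confidence interval for their difference falls within your margin. A nonsignificant difference alone does not establish similarity.

Experience with MC38 is mixed across laboratories, especially at larger sizes, so use the old-lot arm to verify that your tumors are still responsive. If that arm fails, investigate the cells and dosing before judging the replacement.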